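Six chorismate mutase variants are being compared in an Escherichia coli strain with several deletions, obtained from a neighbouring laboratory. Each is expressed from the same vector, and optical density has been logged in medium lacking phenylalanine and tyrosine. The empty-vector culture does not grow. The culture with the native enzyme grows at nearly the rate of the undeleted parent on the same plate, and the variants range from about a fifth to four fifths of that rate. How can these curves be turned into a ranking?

Exponentially growing cells follow OD(t) = OD(0) × exp(µt), so the slope of ln(OD) against time gives µ. As a rough model, write µ = min(kA, C), where A is cellular enzyme activity, k converts activity into growth, and C is the fastest rate that the rest of the cell permits.

Trouble arises when background damage in a much-edited host pushes C far below the wild-type rate. Every enzyme with kA above C then gives the same reading, including the native one, and the deletions need remaking in a healthy parent.

However, no culture can exceed C, so C must be at least µ(native). Here µ(native) nearly equals the rate of the undeleted parent, which rules out a low ceiling. The variants all grow more slowly, placing them where µ responds to A.

Keep this host and make the ordinary comparison. Subtract the blank, fit each exponential phase, and rank by µ(variant)/µ(native), treating differences within replicate scatter as ties. Because A includes expression and folding as well as catalysis, the order applies to this vector and may change at another copy number.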